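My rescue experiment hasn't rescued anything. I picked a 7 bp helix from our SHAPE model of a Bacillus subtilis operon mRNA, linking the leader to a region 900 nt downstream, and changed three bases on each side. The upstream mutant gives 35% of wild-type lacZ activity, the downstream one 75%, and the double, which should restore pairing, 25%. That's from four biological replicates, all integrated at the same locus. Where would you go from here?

Most likely the helix doesn't form as drawn, or isn't what controls expression. Two independent effects predict 0.35 × 0.75, or 26%, almost exactly your double. Long-range pairs are also among the least reliable parts of a SHAPE model, because reactivity doesn't identify partners, and in cells the leader can fold long before the downstream strand is made. I'd suspect that the upstream mutation hits something local, such as the ribosome binding site, a terminator or antiterminator, or a protein site.

The second possibility is a real helix whose sequence also matters, which different substitutions could reveal. The third is that the double misfolds, which also calls for a redesign.

Before cloning, calculate pairing probabilities for all four sequences, look for competing local structures, and check for covariation in related Bacillus species. See whether the downstream changes alter a codon or another ribosome binding site. If that strand is translated, ribosomes will also tend to open the helix.

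Then use the strains you have. RT-qPCR near the start of the leader and within lacZ will help separate premature termination or decay from reduced translation. The most direct test is targeted in-cell DMS-MaPseq or SHAPE-MaP of both regions in all four strains. If the helix is real and well populated, mutating either side should change reactivity in the untouched partner 900 nt away. If the double restores protection without activity, sequence matters too. If both singles expose their partners but the double stays open, the replacement pairs haven't formed. Purely local changes argue against the helix.

If probing supports it, try two new compensatory sets, changing only one or two central pairs and preserving GC content. Choose substitutions that can't form G-U wobbles in the singles, and score rescue against the product of the single-mutant effects. Otherwise, drop the helix and put the upstream mutation in a leader-only fusion. If the threefold drop persists without the downstream region, you have a local element worth mapping. If it disappears, look for a different downstream partner. Include a fold without SHAPE data or a distance limit, since the restraints can hide pairings that form only part of the time.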